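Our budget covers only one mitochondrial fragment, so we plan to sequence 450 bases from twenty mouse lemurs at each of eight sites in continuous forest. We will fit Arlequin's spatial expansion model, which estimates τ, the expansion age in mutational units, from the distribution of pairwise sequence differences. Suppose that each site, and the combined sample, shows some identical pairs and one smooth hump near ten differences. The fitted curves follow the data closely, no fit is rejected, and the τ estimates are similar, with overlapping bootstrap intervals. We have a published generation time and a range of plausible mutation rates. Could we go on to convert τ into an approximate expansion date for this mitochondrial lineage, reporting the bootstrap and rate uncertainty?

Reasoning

A hump near ten differences suggests that many lineages trace back to about the same period. Since τ equals twice the elapsed generations multiplied by the mutation rate for the whole fragment, the conversion itself is simple. Has anything happened since then that would spoil it?

Females have gone on breeding near their birthplaces and occasionally moving between sites. Could that imitate or erase the signal? Local relatives produce identical pairs, while lineages that escape the local group trace back towards the expansion. The spatial model explicitly allows for this through its migration parameter, so the identical pairs are expected. Long-separated populations would tend to add a more distant peak when pooled, and the combined sample shows none.

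The sequence has also kept mutating, sometimes at the same positions. How much could that hide? Ten differences in 450 bases is about 2.2%. With equal rates across positions, correcting for repeat changes adds less than 2% to the distance. With strong hotspots, say a gamma shape of 0.2, ten becomes about eleven. That is modest beside the usual uncertainty in mutation rates, which can span severalfold.

Could selection have produced the hump? A favoured mitochondrial type spreading through a stable population can leave the same pattern, and one fragment cannot distinguish that from growth in lemur numbers. But the claim concerns the expansion of this mitochondrial lineage, which would have occurred in either case.

Am I giving too much weight to the agreement among sites? They share one genealogy, so they are not eight independent confirmations, and failing to reject a model does not prove it. Still, the proposal is for an approximate date under that model, with no narrowing of the intervals by treating sites as replicates. Close fits and similar estimates are reasonable support for that purpose.

I am fairly confident that the conversion is justified. Go ahead and report the approximate expansion date for the lineage, carrying through both the bootstrap interval and the range of rates as proposed.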